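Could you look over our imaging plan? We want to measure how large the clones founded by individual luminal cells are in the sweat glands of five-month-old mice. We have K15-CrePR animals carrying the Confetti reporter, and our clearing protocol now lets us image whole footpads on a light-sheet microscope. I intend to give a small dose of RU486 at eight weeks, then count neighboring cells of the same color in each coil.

Move the RU486 to postnatal days 5 through 9, then let the mice reach five months untreated. K15 activity appears to broaden with age, so even sparse adult labeling can found myoepithelial clones, which color alone cannot distinguish from luminal ones. Early dosing favors luminal founders, although clone sizes will then include developmental growth.

Results differ between labs, so test this with Confetti. Stain day 22 pads for K8 and smooth muscle actin, and proceed if almost no colored cells are myoepithelial and luminal labeling clearly exceeds that in vehicle controls.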